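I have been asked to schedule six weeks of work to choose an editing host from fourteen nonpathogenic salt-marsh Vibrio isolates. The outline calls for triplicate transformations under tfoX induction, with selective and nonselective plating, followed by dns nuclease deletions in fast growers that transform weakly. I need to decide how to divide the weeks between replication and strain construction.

Unequal growth is the familiar worry, but the nonselective plates let me divide by viable cells. What bothers me is that every replicate supplies the same lone input. If a response needs two, repetition just measures an underestimate more precisely. A fungal suppressor of plant immunity looks idle however often it is tested with the receptor alone, because without the trigger there is no cell death to suppress.

My omitted partner could be QstR, which competence genes need alongside TfoX. Isolates short of it would rank too low, and I might book weeks of unnecessary deletions.

So the first block goes to a plasmid comparison: empty vector, tfoX and a tfoX-qstR operon in each isolate, in triplicate, with 300 ng of donor and frequencies compared on a log scale. A weak transformer might rise 100-fold, on slender evidence, while strong and blank ones probably won't move. I will rank after that, and only then assign time to dns.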